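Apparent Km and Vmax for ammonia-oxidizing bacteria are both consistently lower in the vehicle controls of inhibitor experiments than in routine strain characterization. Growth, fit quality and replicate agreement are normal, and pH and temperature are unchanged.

The vehicle itself is the likeliest cause. Common solvents, including DMSO and ethanol, can interfere with ammonia oxidation, and even 0.1% DMSO can lower both parameters while growth and fits look normal. The effect varies and may not occur in your strain, so test it directly. A fall in both parameters resembles uncompetitive inhibition, although anything that caps the rate at high ammonium can produce it.

The next candidate is oxygen limitation, if inhibitor assays use sealed vials, denser suspensions or less shaking. More headspace or fewer cells should fix that. Also check for a longer preincubation without ammonium, or a narrower substrate range, which can shift both fitted values.

To separate these, split about four independent cultures and run full curves with and without vehicle in both the routine and inhibitor setups. Compare Km and Vmax separately, since their ratio can hide the effect. If the drop follows the vehicle, use aqueous stocks where possible, or evaporate a volatile solvent in the empty vessel before adding medium, checking that the compound stays behind and redissolves. If the drop follows the setup, change aeration first, then timing.

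Where solvent is unavoidable, keep it minimal and identical at every dose, and include a solvent-free control. Existing comparisons against matched vehicle controls remain useful, but report those constants as measured in solvent, and be cautious about assigning inhibition mechanisms from them. Take the strain's reference values from solvent-free curves, since no general correction factor applies.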